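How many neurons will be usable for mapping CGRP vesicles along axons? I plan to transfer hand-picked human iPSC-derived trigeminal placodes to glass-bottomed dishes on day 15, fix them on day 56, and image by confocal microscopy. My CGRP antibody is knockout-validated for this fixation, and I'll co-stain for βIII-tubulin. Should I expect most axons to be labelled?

Best answer: Antibody quality is the standard suspect in such work, but yours is already validated.

Notice instead that you're moving immature cells out of their community for six weeks. A trait maintained by nearby cells can fade once they are gone, even though its owners look healthy.

For you, that trait is CGRP itself. Isolated placodes lose their early expression and mature as non-peptidergic neurons, probably because the flat cells left in the old dish supply a fate signal. Expect axons with little or no label, which you could misread as poor vesicle transport.

Bring the flat cells with you, and the great majority of neurons should contain CGRP. Around day 15, detach the entire culture with Accutase and gently make a single-cell suspension. Coat the glass with Matrigel, seed 200,000 total cells/cm², and mature them in medium with 2 µM forskolin. The dishes will be mixed, so use your tubulin channel to trace axons over the supporting layer.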